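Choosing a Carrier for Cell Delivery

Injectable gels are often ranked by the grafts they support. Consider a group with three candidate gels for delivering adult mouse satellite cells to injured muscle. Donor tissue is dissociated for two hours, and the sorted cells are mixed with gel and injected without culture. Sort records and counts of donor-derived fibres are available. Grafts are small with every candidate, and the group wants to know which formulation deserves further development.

The ranking depends on the condition of the cells entering the gel. Enzymatic dissociation itself turns on p38 and JNK within 40 minutes, promoting premature activation and death. Uniformly small grafts may therefore reflect the isolation and conceal differences between carriers. Cooling the finished suspension cannot undo the exposure.

Repeat the comparison with cells protected from dissection onwards and digested for about 40 minutes in total. The full dose is 10 µM SB202190 against p38 together with 2.5 µM SP600125 against JNK, diluted from DMSO stocks on the day. The pair protects better than either compound alone.

1. Collect muscle in HBSS containing 0.2% BSA, antibiotics and a one-tenth dose.
2. Mince it in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with the full dose.
3. Incubate at 37 °C, agitating gently every 10 minutes.
4. At 20 minutes, allow the tissue to settle. Remove the liquid to ice-cold HBSS/BSA with the full dose, sparing the freed cells further digestion. Incubate the remainder in fresh solution for 20 minutes.
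5. Combine the fractions, strain at 40 µm and centrifuge at 300 × g for 10 minutes.
6. Lyse erythrocytes for 10 minutes at the full dose, and wash at one-tenth.
7. Stain on ice for 45 minutes. Sort viable cells that lack lineage markers and SCA1 and express CD34 and α7-integrin. Maintain the full dose during staining, sorting and collection.

Validate the preparation against one given DMSO alone. Expect better viability and yield, more Pax7 and Calcr transcripts, less Myod1 and Cdkn1a, and roughly twice as many cells divided by 48 hours.

Then distribute one cell pool among the gels and a saline control. Support for improved engraftment is still slender, and the separate contribution of the shorter digest is untested, so include a graft of DMSO-only cells as well.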